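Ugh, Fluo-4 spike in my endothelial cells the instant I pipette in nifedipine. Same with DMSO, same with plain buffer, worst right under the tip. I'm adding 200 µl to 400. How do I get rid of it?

That's almost certainly a shear response. Endothelial cells are very sensitive to flow, and 200 µl into 400 is a substantial jet. Plain buffer doing the same clears both nifedipine and DMSO as the cause of this spike.

1. Add less, more gently. Try 20 µl of a 21-fold working solution into your 400 µl, down the far wall over about ten seconds, without pipetting up and down. Keep final DMSO at or below 0.1% and allow a few minutes for it to spread.

2. Make that solution in the same buffer, at bath temperature, and protect it from light.

3. If nifedipine is just a pretreatment, add it 10 to 15 minutes before your agonist so any spike has settled. Record that wait once to confirm a return to baseline, since nifedipine can raise resting calcium in some non-excitable cells. Your agonist will still need gentle addition.

4. If you need the immediate response, use steady perfusion at about 0.5 to 1 ml/min. Let the cells adapt for ten minutes, then switch between reservoirs at matched heights.

Practise with plain buffer until the trace stays flat, using a fresh well each time, since desensitisation can look like better technique. Finish with 10 µM ATP to confirm that the quiet cells can still respond.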